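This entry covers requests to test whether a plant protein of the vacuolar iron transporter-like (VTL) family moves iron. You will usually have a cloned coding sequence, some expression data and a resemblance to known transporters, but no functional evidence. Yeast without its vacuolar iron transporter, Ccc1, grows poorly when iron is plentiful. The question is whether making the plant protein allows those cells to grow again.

1. **Begin with DY150 Δccc1 and its wild-type parent.** This choice can decide the answer. The BY4741 deletion-collection mutant is easier to find, but it can show no rescue by VTLs that work in DY150, a W303 derivative. Request the strains if we lack them. A CCC1 deletion in another W303 strain is acceptable once validated.

2. **Place each candidate in a galactose-inducible vector such as pYES2.** This lets you switch expression on for the test.

3. **Build every control in the same background.** Wild type and mutant carrying empty vector define normal and impaired growth. The mutant expressing Arabidopsis VIT1 demonstrates rescue. Add an established VTL where possible, since success with VIT1 does not guarantee sensitivity to weaker activity.

4. **Spot a fivefold dilution series on synthetic galactose medium minus uracil, with and without 5 mM FeSO4.** Dilution makes modest differences visible.

5. **Verify the plates.** All strains must grow without the supplement, and high iron must inhibit the empty-vector mutant while positive controls grow. Otherwise, the comparison is unreliable. Adjust the iron if separation is poor.

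6. **Use the empty-vector mutant as the baseline.** Demanding wild-type growth would discard partial rescue.

7. **Retest every BY4741 negative in DY150 before other troubleshooting.** Further transformants share the original background and cannot reveal its effect. Until the retest, record that the gene did not complement in BY4741 and that possible background dependence makes this inconclusive.

8. **Follow a DY150 negative with lower iron and checks of protein accumulation and localisation.** A protein that fails in yeast may still transport iron in plants.

9. **Keep positive claims narrow.** Rescue supports removal of cytosolic iron. It does not separate vacuolar storage from export out of the cell, or establish specificity or location in plants.

The strain advice rests on little evidence and has no known mechanism. Test both backgrounds to see whether your protein is affected. It has not been established for uptake assays or other metals.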